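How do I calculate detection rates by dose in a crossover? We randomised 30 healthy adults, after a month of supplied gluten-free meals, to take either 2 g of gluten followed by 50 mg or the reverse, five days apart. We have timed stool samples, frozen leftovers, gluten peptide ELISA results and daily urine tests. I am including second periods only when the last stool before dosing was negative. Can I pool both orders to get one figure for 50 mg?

Keep the orders separate, and take your main estimate from those who had 50 mg first. In the other group, a negative stool does not show that the 2 g had cleared. Its peptides can resurface after several negative days, a week or more after dosing, at levels much like those from 50 mg. Pooling would tend to inflate your figure.

1. Use every bowel movement, homogenised and tested in at least two aliquots. Check urine for unplanned exposure, remembering that it can miss small amounts.

2. Time each positive from every dose that preceded it. Allow 0.5–3 days for 50 mg and 0.5 to at least 8 days for 2 g. These windows rest on little evidence and may differ with ordinary food or other populations.

3. Assign a positive only if it fits a single window. When someone's only positives for a dose fit both, record "indeterminate, possible carryover". The timing fits the new dose, but delayed excretion cannot be excluded.

4. Give rates with those cases counted as detected and then as undetected. In your group given 2 g first, the small dose's window covers days 5.5–8, wholly inside the earlier one. State that this order cannot isolate the 50 mg dose.

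5. If possible, give additional volunteers only 2 g, with identical sampling and the same negative-stool rule. Their positive fraction on days 5.5–8 is c. If q is the observed fraction in your group given 2 g first, true detection is p = (q − c)/(1 − c), assuming independence. With hypothetical values of q = 0.60 and c = 0.20, p is 0.50. This corrects the group rate without settling any individual case.

6. In future, give 50 mg first and allow about four days. If you must randomise the order, wait longer than a week after 2 g and require negative stools too. Two weeks is cautious, though untested.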